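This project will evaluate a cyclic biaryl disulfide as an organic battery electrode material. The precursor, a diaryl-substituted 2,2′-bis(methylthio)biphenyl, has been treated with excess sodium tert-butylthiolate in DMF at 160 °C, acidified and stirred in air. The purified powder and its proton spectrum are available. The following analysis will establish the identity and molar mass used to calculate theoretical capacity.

Sulfur count will be determined before oxidation state, since this treatment can yield mainly a dibenzothiophene by expelling one sulfur. Absent SMe and SH signals fit both that product and the target. We will use soft-ionization accurate mass, assigning losses from the precursor of 28.031 to dithiol, 30.047 to disulfide and 62.019 to dibenzothiophene. Sulfur analysis will resolve any suspected fragmentation. A strongly deshielded bay proton will count as an early warning. Because the closure is sparsely documented, it will remain our leading hypothesis until these measurements decide.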